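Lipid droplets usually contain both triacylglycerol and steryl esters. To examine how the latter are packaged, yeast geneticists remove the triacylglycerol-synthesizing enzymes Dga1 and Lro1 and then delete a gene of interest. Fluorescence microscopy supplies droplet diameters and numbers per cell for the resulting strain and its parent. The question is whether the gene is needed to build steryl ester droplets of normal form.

The most consequential choice is growth temperature. At the customary 30°C, these cells contain few, small droplets, and some contain none. Even removing seipin, a central assembly factor, has little visible effect, so a normal appearance is weak evidence.

Instead, grow cultures **at 37°C for 24 hours**, starting at OD600 0.1 in inositol-free synthetic medium with 2% glucose and shaking at 200 rpm. Longer incubation is unnecessary. Steryl ester content rises, most parental cells acquire three or more droplets, and seipin mutants develop both tiny and oversized ones.

Run the parent, the mutant and a seipin deletion in triplicate at both temperatures, confirming viability and stationary phase. Stain with BODIPY 493/503, then compare counts and full diameter distributions, because opposite extremes can offset each other in a mean. A negative result is credible only when the parent gains droplets with warming and the seipin control is unmistakably abnormal.

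Heat also changes other lipids, so extra steryl ester may be only part of the explanation. Whether sensitivity improves for genes beyond the seipin complex remains uncertain.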